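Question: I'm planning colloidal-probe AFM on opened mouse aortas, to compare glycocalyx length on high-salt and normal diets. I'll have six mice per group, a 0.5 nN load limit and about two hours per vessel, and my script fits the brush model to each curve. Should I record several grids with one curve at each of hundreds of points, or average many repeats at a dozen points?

Best answer: Look first at what your script takes for granted, which is that one description holds everywhere. A fit can't revise its own premise, so it adjusts its numbers instead, often very reproducibly. Protein chemists meet this when a two-state unfolding fit overstates a gain in stability, probably because it treats one helix's separate melting as part of a single global event.

Your premise fails on the bare patches that lie among covered ones in excised vessels. There, the cell's stiffening with depth is reported as a short brush with a high modulus. Repeats would only make that false length precise, and if salt enlarged the gaps, you would call it thinning.

Take the grids, because you need hundreds of sites to classify curves before trusting their fits. Place the grids randomly, with points 3 µm apart. Run a two-component Gaussian mixture on log deep modulus and log length, and check that the labels give patches and not speckle. For each mouse, report the share of long, soft sites as coverage, and the geometric mean of only those sites as length.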